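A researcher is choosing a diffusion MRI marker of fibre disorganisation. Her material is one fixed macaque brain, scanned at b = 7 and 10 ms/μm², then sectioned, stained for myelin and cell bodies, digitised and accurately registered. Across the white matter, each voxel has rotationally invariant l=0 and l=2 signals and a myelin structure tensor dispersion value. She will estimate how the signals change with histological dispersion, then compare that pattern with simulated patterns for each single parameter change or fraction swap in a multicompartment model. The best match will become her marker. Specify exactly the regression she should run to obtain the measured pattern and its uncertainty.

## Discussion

My first thought is to regress each signal on dispersion alone. But each simulated pattern describes one change with everything else fixed, whereas white matter voxels differ in several ways at once. Dispersed regions may also contain less myelin or more cell bodies. A simple slope would absorb those differences and could match a fraction swap even though dispersion is the feature of interest.

Pure dispersion should leave l=0 unchanged and reduce l=2. An accompanying change in compartment fractions moves both, and could either mimic or cancel part of the l=2 effect. High b values suppress much of the extracellular signal, but they don't remove sensitivity to axonal fraction or restricted water in cell bodies. Accurate registration doesn't help with this either. Fortunately, her two stains provide covariates for both.

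For uncertainty, the four signals share tissue variation and neighbouring voxels are correlated, so separate textbook standard errors would be too optimistic.

I would therefore fit one multivariate least squares regression across white matter voxels, Y = β₀ + β₁D + β₂M + β₃C + ε. Here Y contains the l=0 and l=2 signals at both b values, normalised exactly as in the simulations and not individually standardised. D is histological dispersion, M is myelin stained area fraction and C is cell body stained area fraction, all centred and entered together. The four-element vector β₁ is the measured pattern, and β₀ is the baseline around which to simulate changes.

Its full four by four covariance should come from refitting over a few thousand spatial block bootstrap samples, keeping all signals together and using blocks larger than the residual correlation length. She should use that covariance when scoring the simulated patterns, allowing their magnitude to vary. I'm fairly confident this adjusted slope is the appropriate comparison, though the stains are imperfect proxies and the uncertainty describes only this brain.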